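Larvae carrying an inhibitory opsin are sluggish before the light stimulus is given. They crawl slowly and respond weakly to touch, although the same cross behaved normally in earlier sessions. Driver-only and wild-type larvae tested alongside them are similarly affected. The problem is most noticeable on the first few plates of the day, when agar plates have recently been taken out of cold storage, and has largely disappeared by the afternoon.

The plates are most likely still cold. Larvae quickly take on the temperature of the agar, and chilling slows both crawling and touch responses. That fits the recovery by afternoon, and the affected controls argue against the opsin being responsible.

1. Warm the plates fully before use. Lay them out unstacked at assay temperature for one to two hours, or leave them sealed in the room overnight. Check that the agar surface is within about 1 °C of your usual assay temperature, using an infrared thermometer or a probe in a spare plate.
2. Remove any condensation, since a film of water also hampers crawling. Leave the lids ajar for 15 to 20 minutes, until there are no visible droplets.
3. If warm, dry plates don't fix it, check whether the room, stage or rinse water is cold in the morning, and bring those up to temperature too.

To confirm, split wild-type larvae from one vial between a plate fresh from the fridge and a prewarmed plate first thing tomorrow. Sluggishness on the cold plate alone settles it. If both groups are slow, look to the room and rinse water.

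Give larvae a couple of minutes to settle before recording, and repeat the affected morning trials for all genotypes, because a slow baseline can mask the effect of silencing.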